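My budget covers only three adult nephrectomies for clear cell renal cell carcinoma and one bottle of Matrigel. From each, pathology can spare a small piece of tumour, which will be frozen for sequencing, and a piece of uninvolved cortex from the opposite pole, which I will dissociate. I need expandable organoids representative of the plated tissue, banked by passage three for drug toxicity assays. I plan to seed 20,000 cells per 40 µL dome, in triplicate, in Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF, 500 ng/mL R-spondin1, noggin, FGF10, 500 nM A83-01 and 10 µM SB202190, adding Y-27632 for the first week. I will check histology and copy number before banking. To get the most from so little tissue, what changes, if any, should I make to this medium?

The tissue going into your domes is uninvolved cortex, so the medium has to suit normal tubular epithelium. The difficulty of growing clear cell carcinoma doesn't apply, because the tumour goes into the freezer. Stray tumour cells are unlikely at the opposite pole, and your copy number check should reveal any substantial outgrowth.

Most of the recipe fits that purpose. EGF and FGF10 support proliferation, R-spondin amplifies the cells' own Wnt signal, and A83-01 restrains the TGF-beta response that pushes injured tubules towards arrest. Noggin is probably dispensable but harmless. A week of Y-27632 covers recovery from dissociation, and 500 cells per microlitre is a sensible density. I wouldn't push Wnt harder for yield, since you would risk trading away tubular differentiation.

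The two concentrations I question are those of nicotinamide and SB202190, which are familiar from media for long-term gut culture. Your base medium already supplies nicotinamide as a vitamin at micromolar levels. At 10 mM you are far beyond what NAD synthesis needs, and it also inhibits sirtuins, PARPs and some kinases, so it can hold back differentiation and even slow growth. Similarly, 10 µM SB202190 is ample to block p38 and reaches the range where it disturbs lysosomes and autophagy. That is unwelcome in proximal tubule cells, which rely heavily on lysosomal traffic.

Both could also distort your eventual assays if carried into them, because p38 signalling, PARP activation and NAD depletion are part of how drugs such as cisplatin injure tubules. Neither histology nor copy number would reliably show that altered sensitivity. Against this, they might help some cultures establish, but you need only three passages, and I am fairly confident that the remaining factors will get you there. I am less sure that leaving them out will raise the yield.

So I would omit the added nicotinamide and SB202190 and keep everything else. Because the tissue is irreplaceable, keep one of the first donor's three domes in your original recipe until the first split. That gives you a fallback without using any extra Matrigel.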